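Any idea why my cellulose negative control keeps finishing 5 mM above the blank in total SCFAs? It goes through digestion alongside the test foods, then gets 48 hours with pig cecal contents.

My best bet is carryover from the digestion, assuming your blank contains only medium and inoculum. Some real cellulose fermentation is also quite plausible with pig cecal contents.

1. Digestion reagents are feeding the bacteria. Pancreatin, other enzymes and any mucin are fermentable, and some enzyme preparations contain lactose or other carriers. Extra isobutyrate and isovalerate would point toward protein. Take water through the whole digestion and use that as the blank you subtract from every substrate. Dialysis removes small sugars but leaves most of the protein.

2. The cellulose is being fermented. Pigs carry cellulolytic bacteria, and 48 hours gives them time to start. At 10 g/L, fermenting only about 5 to 10% of it would explain your gap, which should appear mostly late in the run. Use microcrystalline cellulose, which generally ferments more slowly than amorphous forms, or make 24 hours your main endpoint if that suits the foods.

3. Acetate is coming in with the digest. This moves to the top if any step uses acetate buffer or the excess is nearly all acetate. It would be present at time zero, so subtract each bottle's starting value or change the buffer.

To separate these in one run, set up triplicates of your usual blank, the water digest, undigested cellulose and digested cellulose. Use the same inoculum and sample at 0, 8, 24 and 48 hours. If the water digest matches the digested cellulose, the reagents are responsible. If undigested cellulose pulls away from the usual blank late on, the cellulose is fermenting. You may well see some of each.

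Your existing runs are probably still useful, particularly if the foods finish tens of mM above the blank. Reagent carryover should not change rankings if each bottle received the same amount, although absolute yields may be slightly high. Foods can also bring acids of their own, sometimes despite dialysis, so before ranking them, subtract each one's starting concentration, measured at time zero or estimated from stored digest. If the gap turns out to be real fermentation, describe cellulose as a poorly fermentable reference and don't subtract it from the foods.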